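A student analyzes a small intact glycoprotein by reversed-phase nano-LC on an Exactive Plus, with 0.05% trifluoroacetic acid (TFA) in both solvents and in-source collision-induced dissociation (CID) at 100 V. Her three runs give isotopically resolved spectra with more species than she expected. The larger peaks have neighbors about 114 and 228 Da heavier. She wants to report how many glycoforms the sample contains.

**Question 1. Can she count every species, and what should she measure first?**

No. The spacing suggests noncovalent TFA adducts, which split each glycoform's signal and imitate additional forms. Maximum in-source CID does not exclude them, because on this instrument it can leave their level unchanged.

She should pick a strong, a medium and a weak glycoform. For each, she sums the three strongest isotope peaks across the three strongest charge states. She repeats this for satellites at m/z offsets of n × 113.993/z, where n is 1 to 3 and z is the charge. She then tracks unadducted intensity and the adducted-to-unadducted ratio in triplicate.

**Question 2. Which changes will help most?**

She should first enable All Ion Fragmentation (AIF) at its minimum, 10 eV. This can reduce adducts from roughly a third to a few percent. The source and AIF settings share no common scale: AIF acts in the nitrogen-filled collision cell, which may transfer energy better.

If her separation needs TFA, that may suffice. If she can spare resolution, replacing all TFA with 0.05% difluoroacetic acid (DFA) while keeping AIF should nearly eliminate adducts. Halving TFA or blending the acids leaves them present, and 0.1% DFA can restore separation at the expense of weak glycoforms. She must reselect charge states for each condition, since DFA raises them by about one, and use n × 96.002/z for DFA satellites.

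**Question 3. How should she choose and verify her final conditions?**

She should favor those giving the most glycoforms with clean, non-overlapping isotope patterns above a fixed threshold, such as 10,000, in all three runs. She then compares AIF on and off for increased sialic acid loss (291.095 Da), since an unchanged charge distribution is only indirect reassurance. Evidence for these settings is narrow, so testing in-source CID on and off is also sensible. Her glycan compositions remain proposals.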